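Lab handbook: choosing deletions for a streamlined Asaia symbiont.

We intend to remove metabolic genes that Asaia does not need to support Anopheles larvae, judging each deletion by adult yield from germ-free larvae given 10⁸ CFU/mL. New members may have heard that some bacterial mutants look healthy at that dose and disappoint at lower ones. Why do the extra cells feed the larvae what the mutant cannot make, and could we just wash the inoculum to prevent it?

The effect is real for E. coli fatty acid degradation mutants in Aedes aegypti. They equal their parent at about 10⁸ CFU/mL and yield fewer adults at about 10³, even when growth and colonisation are normal. The gene disruption causes that deficit. Feeding by the added cells is the best guess at why a large dose hides it, though harmful by-products accumulating as the mutant multiplies from a few cells would also fit. Washing leaves the cell mass in place, so do not rely on it. Asaia in Anopheles may or may not behave this way, which is why we check directly.

1. Test one apparently harmless deletion beside its parent at 10³ and 10⁸ CFU/mL. A deficit only at the lower dose, with normal bacterial counts, means both doses go into routine screening.
2. Give equal food and include uninoculated larvae, so that diet cannot explain a difference.
3. Plate every inoculum, since the comparison depends on the dose actually delivered.
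4. Treat 10³ as a first try. If the parent fails, increase to the lowest dose that reliably gives adults, because a failing reference tells us nothing about the deletion.
5. House larvae singly and score them daily for 14 days, extending this if the parent group needs longer. Compare adult yields within each dose to isolate the effect of genotype.
6. Count viable bacteria in water and fourth instars. A mutant may fail to establish from a small start, so investigate reduced counts before assigning the pathway a role in development.
7. Complement mutants that fall behind, to confirm that the intended deletion is responsible.

Approve each deletion only when its low-dose confidence interval also excludes a meaningful loss of adults, and file the doses and diet with the approval. Until then, the gene stays in the strain.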